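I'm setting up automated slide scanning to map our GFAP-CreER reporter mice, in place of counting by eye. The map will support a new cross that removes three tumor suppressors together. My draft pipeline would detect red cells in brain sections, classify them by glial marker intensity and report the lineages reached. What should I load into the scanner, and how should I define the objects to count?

I need skin slides and a CD31 channel, because a glial classifier can't recognize endothelium. One GFAP-CreER line reaches rare skin endothelial cells, giving angiosarcoma in nearly all Pten/Trp53/Ptpn12 mutants despite no vascular skin lesions in Pten/Trp53 mutants. Our driver needs its own check.

I'll segment CD31-positive vessels first, then flag reporter within them, across several sites and mice given our planned induction. Uninduced and Cre-negative slides will run alongside, and flagged cells will get confocal stacks. The genes decide whether tumors form, but I'll list endothelium as a possible source if even a few hits hold up.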